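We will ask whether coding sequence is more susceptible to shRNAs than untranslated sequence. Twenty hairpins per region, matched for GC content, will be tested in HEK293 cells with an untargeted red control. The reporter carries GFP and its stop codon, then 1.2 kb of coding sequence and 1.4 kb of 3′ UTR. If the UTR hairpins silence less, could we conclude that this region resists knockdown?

**Review.** Base composition is the obvious objection, but the sets are matched for it. My concern is that the groups also differ in position. Anything that separates two groups and feeds their score can pass for the property under study. Among Arabidopsis families with a fungal wilt, the least stunted can carry the most fungus, probably because developmental speed influences both.

Here every UTR site lies farther from GFP than every coding site. Inserts this long can understate knockdown, and remote sites tend to fare worse, so an ordinary UTR could appear resistant. The conclusion would not follow.

Please split both regions into reporters of about 400–650 bp, each directly behind the GFP stop codon and with its own empty-vector and non-targeting controls. Test each hairpin on its matching fragment, keeping distances similar between the groups, and confirm any surviving difference on the native transcript.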